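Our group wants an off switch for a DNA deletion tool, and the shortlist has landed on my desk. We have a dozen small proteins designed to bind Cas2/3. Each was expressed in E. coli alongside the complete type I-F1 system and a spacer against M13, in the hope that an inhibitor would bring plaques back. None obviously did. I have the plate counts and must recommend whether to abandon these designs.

Before discarding anything, I should ask what perfect inhibition would look like. It would resemble a cell with no Cas2/3, and such a cell may still resist M13, because I-F1 Cascade can block that phage just by binding. We may have run a screen in which success was invisible. Turning down Cas2/3 expression would not rescue it.

So I will omit Cas2/3, keep Cascade and the spacer, and plate phage at our usual induction level. The effect is established for only one system in E. coli, which makes this check necessary. If protection holds, our negative results are uninformative.

The better test uses a multicopy plasmid with the matching protospacer and PAM. I will transform it and a non-target counterpart separately, select for all plasmids with inducer present, and take the ratio of non-target to target colonies per microgram on three separate days.

I must not expect complete inhibition to bring that ratio to one, since Cascade hinders plasmids somewhat by itself. A promising design moves it from the uninhibited value toward the Cascade-only value, provided those two are well separated. I will confirm hits with purified proteins.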